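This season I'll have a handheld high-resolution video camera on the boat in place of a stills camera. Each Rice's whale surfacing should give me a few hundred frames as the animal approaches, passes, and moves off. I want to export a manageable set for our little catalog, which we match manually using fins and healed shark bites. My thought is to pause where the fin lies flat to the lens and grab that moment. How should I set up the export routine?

Grabbing only that moment would amount to a broadside-only rule. These are still pictures of Rice's whales from a boat, and their pitted cookiecutter scars can stand out during the angled approach or departure. For an animal with a featureless fin, those may be my most useful frames.

So I'll step through the whole surfacing, watching the body, and retain the stretches where any mark is readable, regardless of heading or distance. Stretches that show no detail can be skipped. From what remains I'll export the best views at several angles, on both sides when I have them, including a full side-on fin for its outline.

Each export gets a quality score from focus and contrast. If it includes the fin, it gets another that adds angle and fin visibility. A bad fin score won't disqualify a clear scar.

To log a match, I'll need a second examiner's agreement and one conspicuous feature, with multiple body marks whenever the fin isn't distinctive. I'll build the routine around reviewing each clip from start to finish.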